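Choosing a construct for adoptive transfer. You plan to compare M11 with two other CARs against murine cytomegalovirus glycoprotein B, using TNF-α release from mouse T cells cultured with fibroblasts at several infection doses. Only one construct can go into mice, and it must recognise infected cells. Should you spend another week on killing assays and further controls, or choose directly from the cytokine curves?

Most people would take the steepest curve. However, virions carry glycoprotein B and activate mouse M11 cells in vitro with no targets present, so that curve could reflect infected cells, free virus or both. Take the extra week. Incubate each construct for 24 hours with medium or graded purified virions alone, alongside irrelevant-CAR and non-transduced cells. Separately, stain infected fibroblasts for surface glycoprotein B and measure their specific lysis. A virion response does not disqualify a candidate, since a CAR can recognise both. Advance a construct whose cell recognition is supported by staining and lysis together.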